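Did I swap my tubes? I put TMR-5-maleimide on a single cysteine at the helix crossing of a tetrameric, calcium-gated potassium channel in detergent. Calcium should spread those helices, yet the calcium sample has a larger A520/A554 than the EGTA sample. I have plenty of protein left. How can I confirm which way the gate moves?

Your tubes may be fine. That band comes from stacked dyes, and nearly linkerless rhodamines probably need room to align, so opening a tight gate can increase it. This isn't established for every site, so calibrate against known states.

For direction, measure anisotropy at 0.05–0.1 and 0.4–0.6 dye per subunit. Energy transfer between neighboring dyes (homo-FRET) depolarizes the heavily labeled sample. If calcium raises its anisotropy while the sparse sample holds steady, the sites are separating. First confirm that lifetimes match across samples and conditions, because quenching also raises anisotropy.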